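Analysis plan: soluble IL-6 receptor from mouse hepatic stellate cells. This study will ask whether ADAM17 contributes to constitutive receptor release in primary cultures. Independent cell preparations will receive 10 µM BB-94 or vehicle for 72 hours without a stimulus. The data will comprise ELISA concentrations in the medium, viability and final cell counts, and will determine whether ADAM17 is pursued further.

The outcome will be soluble receptor per cell, relative to control. Strong, non-toxic inhibition will be read as metalloproteinase dependence, with the enzyme unidentified.

Weak inhibition will trigger knockdown before ADAM17 can be excluded. Soluble FAS from primary human vascular smooth muscle cells responds poorly to BB-94 but falls with ADAM17 depletion. That discrepancy is unexplained, and we will check for it here without assuming that it transfers or that knockdown will perform better.

Replicate cultures will receive one of two independent mouse ADAM17 shRNAs or a non-targeting control. Following selection, recovery and western confirmation, medium will be collected at 72 hours. Drug and vehicle arms will share the same solvent and feeding schedule. Negative results will count only where a second known ADAM17 substrate is suppressed.

An effect of drug alone will direct us to other metalloproteinases, and no effect of either treatment to other release routes. If both shRNAs reduce release, we will retain ADAM17 and examine splice forms, vesicles and rescue before asserting cleavage.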